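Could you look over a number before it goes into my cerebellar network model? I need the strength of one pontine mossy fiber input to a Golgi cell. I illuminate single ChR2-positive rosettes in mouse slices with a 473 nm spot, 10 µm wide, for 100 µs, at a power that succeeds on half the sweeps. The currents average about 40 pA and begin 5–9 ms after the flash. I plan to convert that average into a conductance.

Your 5–9 ms onset stands out, because a fully recruited terminal here should respond in roughly 1–2 ms. Late, wandering onsets suggest that marginal illumination is releasing about one vesicle. Your conductance could be two to three times too small, even with the blank sweeps removed.

Before modeling, I would do the following.

1. Run an ascending energy series on each rosette, with 80–100 repeats per setting, searching at least 10 ms after the flash.
2. Follow success size, failure rate, latency and jitter individually.
3. Take your model's value from the lowest setting where size and failures have stabilized and jitter is around 0.1–0.2 ms. The initial climb need not reflect additional fibers, although another rise after the plateau might.
4. Establish isolation spatially at that setting. Walk the spot away in 2 µm steps and expect silence within about 10 µm.
5. Verify TTX sensitivity, which alone cannot certify normal release.

Labs disagree on how general this behavior is, so check whether your 40 pA events match your miniatures and your plateau responses match electrically evoked ones.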